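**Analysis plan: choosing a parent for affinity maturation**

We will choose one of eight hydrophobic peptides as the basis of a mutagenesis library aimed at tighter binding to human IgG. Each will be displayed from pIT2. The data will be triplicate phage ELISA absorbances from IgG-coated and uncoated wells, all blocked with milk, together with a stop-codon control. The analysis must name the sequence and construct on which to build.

Candidates with milk-only signal well above the control will be recloned before ranking. The vector's 27-residue His/myc linker can give a selective peptide high background, so ranking the original constructs could eliminate our best parent. A clean stop-codon control offers no reassurance, since those phage display no linker.

We will use inverse PCR to join each affected peptide to p3 through exactly three alanines. We will then repeat the ELISA on both surfaces, with anti-phage detection and non-displaying phage. This change reduces background and preserves binding for one aromatic nine-residue IgG ligand, and the repeat will show whether ours behave likewise.

How the linker contributes is unresolved. It may form a sticky, possibly disordered fusion with the peptide, or its tags may bind milk proteins, alone or with the peptide. An improvement will not distinguish these explanations. Our procedure is the same under either, because the replacement removes both length and tags.

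We will choose the candidate with the clearest separation of IgG from milk and build the library in the construct that gives that separation.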